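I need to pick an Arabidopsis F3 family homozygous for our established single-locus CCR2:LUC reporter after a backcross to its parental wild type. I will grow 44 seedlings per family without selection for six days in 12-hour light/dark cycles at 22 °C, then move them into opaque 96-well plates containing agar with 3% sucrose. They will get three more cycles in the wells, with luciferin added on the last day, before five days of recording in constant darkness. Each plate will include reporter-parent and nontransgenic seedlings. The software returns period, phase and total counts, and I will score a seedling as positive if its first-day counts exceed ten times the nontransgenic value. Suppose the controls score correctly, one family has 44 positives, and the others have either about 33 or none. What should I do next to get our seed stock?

Those counts are what a single locus should give you. An F2 plant homozygous for the reporter produces only positive offspring, a hemizygous plant produces about three quarters, or 33 of 44, and a plant without it produces none. The chance that a segregating family gives 44 positives by luck is 0.75 to the power of 44, or about three in a million. Even across dozens of families, that risk is negligible. Because you grew the seedlings without selection, you also did not remove the negatives before counting them.

Could negative seedlings have been scored as positive? Light leaking from neighbours is the plausible route, but the plates are opaque, your threshold is ten times background, and the nontransgenic controls scored correctly. Leakage would have to convert about eleven seedlings in this one family while leaving the expected quarter dark in the segregating families. That is very hard to reconcile with your results.

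Sucrose and prolonged darkness can affect the clock and the brightness of the reporter, which would matter if you were choosing by period or phase. You are using only the presence of light on the first day, summed over a daily cycle, and neither condition can make a seedling without luciferase glow at that level. Silencing or poor luciferin uptake would produce false negatives, so neither could explain a family in which every seedling is positive. The reporter is also an established single-locus line, and the three-to-one families agree with that, so there is no reason to suspect a second insertion.

I am very confident that the family with 44 positives is homozygous, and another generation of testing would cost you months while adding almost nothing. Its unsown siblings share that genotype, so you need not rescue seedlings that have spent five days in the dark. Sow the remaining F3 seed from that family, let the plants self, and collect their seed as your stock.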